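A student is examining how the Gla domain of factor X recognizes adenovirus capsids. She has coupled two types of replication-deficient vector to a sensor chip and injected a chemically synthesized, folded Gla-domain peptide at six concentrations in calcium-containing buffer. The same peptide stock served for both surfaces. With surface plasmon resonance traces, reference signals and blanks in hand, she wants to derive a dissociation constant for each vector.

The usual treatment assumes that the injected sample only binds and dissociates, which can fail when it contains an active enzyme. Plasma-derived factor X may bring along factor Xa, disturbing some adenovirus types but not others. Such material calls for 125 µM GGACK for 30 minutes on ice, followed by dialysis. A synthetic Gla peptide has neither a plasma origin nor a protease domain, so the ordinary derivation applies without pretreatment.

Let C be the peptide concentration, R the response after reference and blank subtraction, and Rmax the surface capacity. Binding is proportional to C and to the vacant sites, while release is proportional to the occupied sites:

dR/dt = kon·C·(Rmax − R) − koff·R.

During washout C is zero, so R decays exponentially at rate koff. At equilibrium the derivative vanishes, giving

Req = Rmax·C/(C + KD), where KD = koff/kon.

She should fit all six curves globally for each vector and report KD if the model describes them. These constants apply to the peptide and need not equal those of intact factor X.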